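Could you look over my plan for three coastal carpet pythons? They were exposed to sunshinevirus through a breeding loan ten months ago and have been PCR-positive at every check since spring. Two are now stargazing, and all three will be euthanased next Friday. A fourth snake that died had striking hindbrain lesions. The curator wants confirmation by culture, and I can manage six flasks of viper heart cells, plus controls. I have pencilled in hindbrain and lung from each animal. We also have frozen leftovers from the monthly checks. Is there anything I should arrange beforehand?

Yes, I would change what goes into all six flasks. This late in infection, hindbrain and lung are likely to be culture-negative however abnormal they look. Nobody has established why, though immune responses may cause some of the brain damage. Use three flasks for swabs and three for liver and kidney.

Your most valuable job this week is to search those leftovers for oral-cloacal swabs. Snakes shed for months, but the amount rises and falls and is usually lower beyond about seven months. A swab from spring could be much better than one taken on Friday.

Ordinarily I would suggest weekly sampling. With so little time, take several combined oral-cloacal swabs from each living snake into buffered saline, freezing part of each. Run old and new swabs through qPCR together and pick the highest load per snake. There is no known value that guarantees growth.

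Don't let the cloacal bacteria put you off. Vortex the fluid, clarify it, put it through a 0.45 µm filter, and culture it with antibacterial and antifungal agents in the medium.

On Friday, make one liver and kidney pool per snake, then homogenise and clarify it for that animal's second flask. Put the brain and lung into fixative for the pathologist. Freeze spare tissue and swab fluid.

Passage about once a week and look for syncytia. Confirm with qPCR on the supernatant, treating samples from uninfected snakes identically as controls. Should both flasks from one animal fail, ask for one more and use its next strongest swab. Negative organs would not mean that it was uninfected.

Tell the curator that a swab isolate proves infectious shedding on the collection date but cannot place virus in the hindbrain. The evidence behind this advice is thin, so keep track of how your swabs and pools compare.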